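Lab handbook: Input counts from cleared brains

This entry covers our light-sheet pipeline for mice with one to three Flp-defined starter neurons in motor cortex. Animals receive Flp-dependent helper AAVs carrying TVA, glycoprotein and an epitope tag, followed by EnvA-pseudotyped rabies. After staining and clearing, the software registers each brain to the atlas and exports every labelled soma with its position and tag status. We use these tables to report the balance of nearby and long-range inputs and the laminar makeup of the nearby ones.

The usual approach counts every rabies-positive, tag-negative soma as an input, which overstates local connectivity. Helpers can leak enough TVA without recombinase to admit rabies directly, while making too little tag to detect and apparently too little glycoprotein for distant spread. These cells can rival one starter's local inputs in number, even with split-ATG helpers and clean pseudotyping.

1. Prepare several mice without Flp, matching virus batches, doses, coordinates and survival time. This step matters most, because background depends on the preparation and accumulates with time.
2. Clear, image and segment them with the experimental settings, because detection sensitivity changes the count.
3. Using one fixed boundary, count local non-starter cells (L) and distant cells (D) in experimental brains, and local cells (B) in controls. Confirm that controls lack distant labelling, since this justifies leaving D alone. Compare spatial spread between groups to see where background overlaps the signal.
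4. Calculate (mean L − mean B)/mean D. Bootstrap animals in both groups for an approximate interval, because the background is also an estimate. Avoid logarithms, since corrected counts can be zero or negative.
5. Calculate (L − Bmax)/D for each brain, using the highest control count, because any animal may have above-average background. If L does not exceed Bmax, report its local labelling as indistinguishable from background. Keep that brain, since dropping it would bias the mean upward.
6. Where L exceeds Bmax, test an apparently dominant layer containing C cells with (C − Bmax)/(L − Bmax). This assigns all background to that layer, the least favourable case.
7. Report raw, control and corrected values, and claim only what survives. Without controls, label the raw ratio an upper estimate and make no claim of local dominance.

Subtraction cannot identify individual true inputs, and a few controls give no strict ceiling. The ratios describe labelled cells, which are a small and possibly biased sample of all inputs.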